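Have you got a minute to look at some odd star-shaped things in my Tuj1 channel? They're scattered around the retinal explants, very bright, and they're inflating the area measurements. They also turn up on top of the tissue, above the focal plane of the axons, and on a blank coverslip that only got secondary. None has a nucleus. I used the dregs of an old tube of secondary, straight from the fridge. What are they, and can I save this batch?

They're almost certainly aggregates of secondary antibody. Their appearance on the secondary-only coverslip rules out the tissue and the primary, and the bottom of an old, unspun tube is exactly where clumps collect. The batch is very likely usable, since the axon staining underneath should be fine.

I'd rescue it in the analysis. If you have z-stacks, project only the planes containing axons. Then, in Fiji, set a high threshold that catches just the bright stars, select them with Analyze Particles, and enlarge the selections by a few pixels to cover their halos. Exclude those regions from both the Tuj1 area and the total area sampled. Avoid relying on circularity alone, because spiky objects score low, just as axons do. If your macro uses an automatic threshold, calculate it after masking, as the stars can push it up and hide faint fibers.

Apply the same rules to every image, blind to group, and check a handful against hand-cleaned versions. If too many stars overlap the axons, count fibers crossing rings at fixed distances from the explant edge instead. For unmounted samples, you can also try three gentle 10 minute washes in PBS with 0.1% Tween 20, but aggregates often stay put, and harder washing risks lifting the axons.

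For the next run, use a fresh tube, spin it at 12,000 to 16,000 g for 10 minutes at 4°C, and pipette from the top. Dilute it just before use, typically 1:500 to 1:1000, in filtered blocking buffer, and keep the coverslips wet throughout. If you're stuck with the old tube, spin it and pass the diluted antibody through a low protein binding 0.22 µm filter.

Try this on a blank coverslip before committing any explants. If the stars persist with fresh, spun antibody, remake the block and PBS and check the mounting medium.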